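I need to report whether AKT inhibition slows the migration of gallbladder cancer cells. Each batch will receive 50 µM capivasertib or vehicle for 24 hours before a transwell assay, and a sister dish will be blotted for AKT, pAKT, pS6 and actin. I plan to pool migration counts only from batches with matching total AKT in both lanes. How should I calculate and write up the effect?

Each AKT band reflects how much lysate you loaded, how much AKT it held and how well the antibody bound. Your treatment lowers that signal in gallbladder cancer cells even at equal loading, while raising pAKT. Selecting matching bands could thus remove well-inhibited batches and bias your migration estimate.

Settle inclusion before counting cells. Run roughly three independent pilots with viability measurements, adding pGSK3β as a direct substrate to back up pS6. Express every band as treated band/actin over vehicle band/actin, check both AKT responses, and fix your thresholds. Begin with a rule admitting batches that have even actin and reduced pS6 and pGSK3β, whether total AKT is lower or level.

If the data bear it out, you can safely write, "Capivasertib reduced AKT substrate phosphorylation, total AKT signal and migration." Writing "capivasertib degraded AKT" would overreach, as even protein loss needs confirmation with an antibody binding away from the phosphorylation sites. So would crediting AKT alone at a dose that might hit other targets.

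Drop the matching requirement, calculate treated/vehicle migration for each admitted batch, and report the mean with its confidence interval.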